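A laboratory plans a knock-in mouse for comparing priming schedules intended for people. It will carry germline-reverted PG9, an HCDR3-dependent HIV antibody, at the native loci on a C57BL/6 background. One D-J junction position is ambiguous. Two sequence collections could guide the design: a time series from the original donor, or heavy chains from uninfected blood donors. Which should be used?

Notice that a single specimen is to represent many independent products of a random process. Tracing that specimen's origin reveals how the process turned out once, possibly in an unusual way.

Here the process is recombination, and the time series leads back to one event. Vaccine recipients have their own junctions, in which trimming, added nucleotides and the J segment may make another residue usual. A mouse that keeps the mature residue may respond too readily, lending support to an inadequate schedule. The size of any such bias is unknown.

Use the blood donors, because the mouse should model precursors common across people. Revert the clearly templated D and J residues, and write a pattern from the D motif to the end of HCDR3, preserving the spacing and putting a wildcard at the ambiguous site. Leave the V-D junction free. Search long HCDR3s, beginning at PG9's own length, and tally all twenty amino acids, counting each clonotype once per donor. Encode the most frequent even if it weakens binding. For PG9 this is tyrosine, which is neither the mature nor the D-encoded residue.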